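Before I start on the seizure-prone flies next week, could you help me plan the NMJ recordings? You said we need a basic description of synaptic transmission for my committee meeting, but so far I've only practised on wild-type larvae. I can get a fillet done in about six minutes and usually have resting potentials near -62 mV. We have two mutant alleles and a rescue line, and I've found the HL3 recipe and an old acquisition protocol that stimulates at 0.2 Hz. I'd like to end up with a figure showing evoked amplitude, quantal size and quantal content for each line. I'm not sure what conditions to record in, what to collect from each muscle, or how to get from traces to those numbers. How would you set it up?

Record from muscle 6 in segments A3 and A4 with sharp electrodes (15 to 25 MΩ, 3 M KCl). Start in HL3 with 0.5 mM calcium, which limits contraction, and keep the temperature constant. If the mutants look normal, try HL3.1, since its lower magnesium (4 versus 20 mM) can reveal hyperexcitability.

Cut the nerves, remove the CNS and draw the segmental nerve into a suction electrode. Using 0.3 ms pulses, raise the stimulus until both motor axons are recruited, usually visible as two amplitude steps, then go slightly higher. Collect two minutes of minis and 20 EJPs at 0.2 Hz. Accept muscles resting at -60 mV or more negative, with input resistance above 5 MΩ and under 5 mV drift.

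For each muscle, mean mini amplitude estimates quantal size, and mean EJP divided by that is quantal content. Check mini detection by eye. EJPs above about 10 mV sum nonlinearly, so also report Martin-corrected values, dividing each EJP by (1 − EJP/driving force) and assuming reversal near 0 mV.

If mutant minis are enlarged, they may contain several vesicles, even in TTX or calcium-free saline, making you underestimate quantal content. In that case, lower calcium separately for each line, starting near 0.14 mM, until about 80% of stimuli release nothing. Successes are then mostly single vesicles, so collect about 100 and use their first amplitude peak as quantal size.

Aim for 10 to 12 muscles from at least six larvae per line, including a background-matched control, interleaved and blinded. Show example traces above three dot plots, using larval means for statistics. Note any extra EJPs after single stimuli, since they could be your most interesting phenotype.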